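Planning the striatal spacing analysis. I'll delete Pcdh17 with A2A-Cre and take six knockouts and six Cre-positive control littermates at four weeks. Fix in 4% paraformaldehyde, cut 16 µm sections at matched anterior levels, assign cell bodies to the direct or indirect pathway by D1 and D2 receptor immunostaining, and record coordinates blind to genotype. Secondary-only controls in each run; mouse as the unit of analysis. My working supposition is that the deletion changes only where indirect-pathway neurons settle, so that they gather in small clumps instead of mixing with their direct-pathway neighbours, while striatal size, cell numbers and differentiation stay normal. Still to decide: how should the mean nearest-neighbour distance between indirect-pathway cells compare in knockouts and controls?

The comparison depends on having the same number of indirect-pathway cells in the same space, which your supposition provides. With density fixed, nearest-neighbour distance reflects local arrangement. Cells that normally have direct-pathway neurons between them would more often sit beside their own kind. The gaps between clumps would widen, but those barely enter a measure that uses only each cell's closest partner.

One thing to consider is whether losing Pcdh17 could alter D1 or D2 expression and so change which cells you count. To conceal or imitate clumping, it would have to make an appreciable fraction of neurons lose or switch their label. Pcdh17 is an adhesion molecule with no obvious direct role in setting receptor identity, and you are supposing normal differentiation, so that is unlikely here. A modest change in brightness would leave most assignments intact, and substantial misclassification should show up in your counts of D1, D2 and unassigned cells.

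A more practical concern is that both receptors are abundant in the neuropil, which makes somatic outlines difficult to assign. Occasional errors would dilute the difference, but assignment would have to be close to arbitrary to erase clear clustering. Thin confocal optical sections with a nuclear or neuronal counterstain will help, as will checking that adjoining D2 cells are scored separately.

You should expect the mean nearest-neighbour distance between indirect-pathway cells to be smaller in the knockouts than in controls, with more distances approaching one cell-body diameter. The reduction may be modest, because these neurons already make up nearly half of the striatal population and cannot pack closer than their somata allow. Shuffling the pathway labels over each section's recorded coordinates would give you a useful reference for how far the spacing departs from random mixing.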